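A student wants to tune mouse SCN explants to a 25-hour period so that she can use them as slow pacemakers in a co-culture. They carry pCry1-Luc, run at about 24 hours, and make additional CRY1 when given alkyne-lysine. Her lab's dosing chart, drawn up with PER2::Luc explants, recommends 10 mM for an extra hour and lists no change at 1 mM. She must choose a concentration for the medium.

**1. What period is she likely to get by following the chart?**

She could overshoot to about 26 hours. The chart describes tissue in which CRY1's binding partner is a luciferase fusion. Her explants have ordinary PER2, and their lengthening at high doses can be around twice as large. Stronger damping at 10 mM could also spoil some as pacemakers.

**2. Which concentration should she try first?**

She should start at 1 mM. For this change of line, a working rule is to add 0.7–1 h to the charted effect between 1 and 10 mM. The entry showing no change then predicts a period of 24.7–25 hours. Simply doubling every entry would hide her best candidate, since twice zero is zero.

**3. How should she confirm the choice?**

The rule has a slim evidence base, and line differences besides the fusion may contribute. She should give both lines vehicle, 1, 5 and 10 mM after transduction with the same virus lot. She should then fit several cycles, verify the period with calcium imaging and check recovery after washout.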